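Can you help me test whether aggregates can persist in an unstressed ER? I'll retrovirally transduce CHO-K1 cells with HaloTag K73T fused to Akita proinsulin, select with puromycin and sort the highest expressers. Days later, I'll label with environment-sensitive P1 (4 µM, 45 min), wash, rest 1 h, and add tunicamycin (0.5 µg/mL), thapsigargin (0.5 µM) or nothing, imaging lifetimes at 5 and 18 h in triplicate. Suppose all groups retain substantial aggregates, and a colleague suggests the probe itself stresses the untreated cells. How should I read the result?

Your conclusion depends on the untreated cells being unstressed, and the construct gives a specific reason to doubt that. Akita proinsulin cannot form one of its normal disulfides, is retained in the ER and is a classic cause of ER stress. You are fusing it to a destabilised HaloTag, expressing it for days and choosing the cells with the heaviest load. Selection may favour cells that cope well, but healthy-looking survivors can have adapted through raised chaperone levels and a continuing unfolded protein response. Even modest activation would matter, because it changes the machinery that handles aggregates.

The drug arms cannot settle this. Aggregates in all three groups could mean that they persist regardless of stress, or that all three groups were stressed from the outset. P1 lifetime reports the probe's local environment, so it cannot distinguish those explanations.

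I am less worried that newly made aggregates are masquerading as persistent ones. Covalent labelling followed by washing largely restricts the signal to an existing pool of protein, although that pool could still exchange between aggregates.

I would read the result as showing that aggregated probe remains for 18 hours in high-expressing cells, with or without an added stressor. It would not establish persistence in an unstressed ER, and your colleague's objection needs a direct test. Measure XBP1 splicing, BiP and CHOP at labelling and at both imaging times, comparing your sorted cells with parental cells and similarly selected cells expressing a well-folded ER HaloTag. Label them all alike, and use the drug arms as positive controls. Include low expressers or a briefly induced construct, ideally with a stress reporter readable in the imaged cells. If aggregates persist where those markers stay at parental levels and remain inducible by the drugs, you can make the claim.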